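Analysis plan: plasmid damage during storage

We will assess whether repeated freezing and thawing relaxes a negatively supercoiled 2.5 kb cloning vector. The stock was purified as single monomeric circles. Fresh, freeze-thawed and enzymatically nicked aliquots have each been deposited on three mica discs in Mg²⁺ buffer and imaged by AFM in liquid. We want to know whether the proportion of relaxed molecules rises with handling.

Small supercoiled circles lose most of their plectonemic crossings on mica with Mg²⁺, because adsorption shifts writhe into twist. In right-handed catenanes, this can leave nicked molecules looking the more clustered, since linking induces a positive loop that negative supercoiling opposes. Our vector consists of single circles, so no link exists to drive that folding. We will interpret greater openness as relaxation in the ordinary way.

An analyst blinded to treatment will count self-crossings on every circle lying fully within a scan. Linear and unscorable molecules will be tallied separately. The primary outcome will be the fraction of circles without crossings, calculated per disc and reported with its spread across discs.

The fresh and enzymatically nicked aliquots will define the two ends of the scale, since some intact molecules will also lie open. A shift toward the nicked reference after freezing and thawing will count as evidence of damage. We will check that conclusion against the open-circular band on an agarose gel.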